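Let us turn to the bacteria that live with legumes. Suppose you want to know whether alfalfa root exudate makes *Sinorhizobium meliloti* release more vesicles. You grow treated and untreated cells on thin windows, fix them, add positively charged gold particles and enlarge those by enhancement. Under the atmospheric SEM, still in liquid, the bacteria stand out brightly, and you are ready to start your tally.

What have those bright bacteria told you about seeing vesicles? Very little. A vesicle probably picks up too little gold to stand out, so you could miss the response entirely.

You must also load its membrane with metal, using modified NCMIR staining. In the hood, rinse with 0.15 M cacodylate plus 2 mM calcium chloride at pH 7.4. Give twenty minutes of 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer, twenty of filtered 1% thiocarbohydrazide, and thirty of 2% aqueous osmium tetroxide. Think of it as osmium, a bridge, and more osmium. Then use 2% aqueous uranyl acetate overnight at 4 °C and 0.4% lead citrate for two minutes. Wash with distilled water after each reagent.

Now image in about 10 mg/mL glucose at 30 kV, counting per cell and per hundred square micrometers. You are sampling only the nearest two or three micrometers. Because the evidence comes from one species, try purified vesicles with and without counterstain, and stain plain medium to learn what precipitates look like.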